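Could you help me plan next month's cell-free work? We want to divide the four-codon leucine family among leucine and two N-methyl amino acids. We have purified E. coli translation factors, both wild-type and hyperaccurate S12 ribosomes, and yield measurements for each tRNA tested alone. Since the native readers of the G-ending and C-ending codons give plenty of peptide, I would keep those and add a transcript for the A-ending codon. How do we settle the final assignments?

Yields measured alone cannot tell you who wins in a mixture. A strong native tRNA may hold its own codon and steal the transcript's too.

1. Prepare all three readers as transcripts, which is the most important change. Choose the S12 ribosomes, remembering that they filter out G:A wobble mismatches but permit C:A (anticodon base first).
2. Acylate each transcript separately with a mass-distinct leucine. Check that the pooled charged species are equal by mass spectrometry after derivatization and nuclease P1 treatment.
3. Offer the pool, at about 5 µM each, to one reporter per codon for 30 minutes at 37 °C. Withhold free leucine and its synthetase.
4. Remove natural isotope contributions among products within four daltons. Calculate share = corrected peak / sum of corrected peaks.
5. Give each codon to its winner and verify a combined template's product mass.
6. Retest with the N-methyl residues at 10–15 µM per tRNA, moving any loser toward 30 µM.

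Budget for perhaps a quarter of canonical yield, and leave out any codon that stays shared.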